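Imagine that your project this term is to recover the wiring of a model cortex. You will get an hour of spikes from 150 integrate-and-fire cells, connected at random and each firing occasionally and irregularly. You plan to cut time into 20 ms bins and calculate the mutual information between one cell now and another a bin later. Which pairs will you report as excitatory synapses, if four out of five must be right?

These spike trains contain two kinds of dependence. After one cell fires, another may become more likely to fire, or less. Mutual information rewards both. Many of your highest scorers will be the second kind, and most of those have no synapse, so they force your cutoff upward.

So mark every bin as one or zero, and count the four combinations of sender now and receiver next. Keep a pair only when n11·n00 exceeds n10·n01. In a model like yours, that can give you seven to nine times as many connections at your required precision.

Then tackle background. Raise the surviving scores to whichever power makes them least skewed. Multiply the sender's average outgoing score by the receiver's average incoming score, leaving their own pair out, and regress that product away.

Remember that real excitation can look negative at the wrong lag. With precise times and assorted delays, you would first examine 1 ms cross-correlograms and try taking signs at the peaks, checking against simulated wiring. For this project, report the positive pairs with the largest residuals.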